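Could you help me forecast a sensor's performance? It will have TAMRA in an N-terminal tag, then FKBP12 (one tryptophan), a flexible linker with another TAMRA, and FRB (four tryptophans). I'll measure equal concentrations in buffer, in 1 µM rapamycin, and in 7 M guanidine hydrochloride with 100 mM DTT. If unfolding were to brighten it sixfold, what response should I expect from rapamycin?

That forecast would use the total amount of hidden fluorescence to predict how much one particular trigger uncovers. Unfolding disrupts quenching contacts indiscriminately, whereas binding alters only some. Adding a quencher can therefore raise the apparent potential of a probe while making its real performance worse.

Your two TAMRAs may quench each other in a way that guanidine disrupts and rapamycin doesn't. This is a possible explanation for why a linker dye weakens these sensors despite helping some antibody designs. Your terminal dye also has the tryptophan-poor domain as its neighbour, which is the less responsive arrangement. Sixfold would be only a ceiling. Expect less than 1.5-fold, roughly what a well-arranged version achieves.

To approach that figure, keep only the N-terminal dye and move the tryptophan-rich FRB directly behind it, after about eight flexible residues. Follow with an unlabelled linker of about fifteen residues and then FKBP12, and try ATTO520 in place of TAMRA. Keep your three measurements and add a solvent control. Divide the increase caused by rapamycin by the increase caused by unfolding to get the fraction of quenching released. If the ceiling is high and that fraction small, work on improving release and leave the second dye out.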